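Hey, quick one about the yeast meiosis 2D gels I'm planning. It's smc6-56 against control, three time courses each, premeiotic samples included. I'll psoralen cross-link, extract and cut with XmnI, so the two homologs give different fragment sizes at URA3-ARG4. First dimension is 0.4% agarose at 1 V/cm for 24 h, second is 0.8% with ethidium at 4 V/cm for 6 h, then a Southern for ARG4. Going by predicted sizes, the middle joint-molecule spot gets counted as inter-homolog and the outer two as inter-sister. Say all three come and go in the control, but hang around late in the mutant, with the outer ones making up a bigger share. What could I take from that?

Let's call the two XmnI fragments A and B. Joining sisters gives us AA or BB, while joining homologs gives AB, whose mass falls between them. The slow first dimension separates mainly by mass, the second pulls branched molecules off the linear arc, and psoralen stops junctions migrating off the ends.

Could the outer spots be something else, given that we assign them by size? An impostor would have to be branched, carry ARG4, sit at twice a parental mass and supply much of the signal. Partial digests stay on the linear arc, replication forks trace arcs, and three- or four-chromatid molecules generally run larger. Two discrete spots at the predicted positions, absent before meiosis and rising and falling with the middle one in the control, are very probably inter-sister molecules.

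We do need care with the bigger share, because a gel shows formation minus removal. Inter-sister molecules could gain ground by forming more often or by clearing more slowly, and either could plausibly produce the whole shift. We should therefore plot each class as a fraction of total ARG4 signal, including early time points.

We can conclude that normal Smc6 function is needed for timely removal of both inter-homolog and inter-sister joint molecules at this locus, and that the mutant's accumulated pool is skewed towards inter-sister ones. That fits a role in limiting or resolving those intermediates. To claim altered partner choice specifically, we would compare the strains in an ndt80 background, where most resolution is blocked in both.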